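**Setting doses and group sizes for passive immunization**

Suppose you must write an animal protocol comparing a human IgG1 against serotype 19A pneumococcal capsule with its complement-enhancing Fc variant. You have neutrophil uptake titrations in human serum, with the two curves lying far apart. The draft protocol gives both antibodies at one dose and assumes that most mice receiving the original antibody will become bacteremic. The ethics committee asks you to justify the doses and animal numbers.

Animal numbers depend on the expected difference between groups, and human complement can inflate that expectation. The original antibody may work with mouse complement and protect the recipients, leaving the study too small to distinguish the treatments.

First, estimate the difference using the recipients' serum. Titrate both antibodies twofold from 8 µg/mL with human neutrophils in 2.5% serum from that strain, which is usually sufficient. Run 2.5% human serum depleted of IgG and IgM in parallel. Pair each serum with its own heated control (56°C, 30 minutes) to establish complement dependence. From the unnormalized curves, calculate:

Advantage = parent concentration ÷ variant concentration, at equal uptake.

If the parent never reaches that uptake, report a lower bound. If the advantage shrinks in mouse serum, size the groups for a smaller effect.

Include parent groups at the variant's dose and about three times that dose, plus a separate negative control. Measure bacteremia and survival, analyzing the sexes separately. This reasoning rests on a single antibody family, and mouse serum is not a validated predictor of protective dose, so confirm doses in a pilot.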